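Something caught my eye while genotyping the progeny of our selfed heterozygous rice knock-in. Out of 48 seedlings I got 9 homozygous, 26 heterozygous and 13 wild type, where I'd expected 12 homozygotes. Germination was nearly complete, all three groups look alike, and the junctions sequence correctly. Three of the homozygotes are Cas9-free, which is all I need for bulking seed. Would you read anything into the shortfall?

No, that's a good fit to 1:2:1. Against the expected 12, 24 and 12, your counts give a chi-square of 1.0 with two degrees of freedom, or a p value of about 0.6. You'd get nine or fewer homozygotes in roughly one family in five of this size. With nearly complete germination, normal seedlings and correct junctions, there's no reason to genotype more.

Go ahead and bulk from the three Cas9-free homozygotes. Bag the panicles before flowering if other lines are nearby, and harvest each plant separately so that every seed lot traces to one parent. Keep seed from a Cas9-free wild-type sibling too, since it shares the tissue culture history and makes your best control.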